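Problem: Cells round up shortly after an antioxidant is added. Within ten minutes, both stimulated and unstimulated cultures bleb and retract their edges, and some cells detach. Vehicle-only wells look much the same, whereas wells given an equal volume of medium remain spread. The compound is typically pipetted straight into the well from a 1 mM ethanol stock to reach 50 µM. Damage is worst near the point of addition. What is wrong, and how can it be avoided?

The ethanol is damaging the cells. Reaching 50 µM from a 1 mM stock is a 1 in 20 dilution, which leaves 5% ethanol in the well and far more under the pipette tip before it mixes. The matching damage with vehicle implicates the solvent, while the healthy medium-only wells rule out the addition itself.

1. Make a stronger stock. A 50 mM stock diluted 1 in 1,000 gives the same dose with 0.1% ethanol, which most cells tolerate. If solubility is limiting, 10 to 25 mM gives 0.5 to 0.2%, which may be acceptable after testing.

2. Dilute it before it reaches the cells. For example, mix 10 µl of 50 mM stock into 10 ml of warm medium just before use. If a medium change would disturb the experiment, prepare a 500 µM intermediate in medium and add 100 µl to 900 µl in the well, rocking gently. Check for precipitate. Premixing the existing 1 mM stock will not be enough, because the final ethanol would still be 5%.

3. Change solvent if necessary. Try DMSO, also at about 0.1% final, or buffer if the compound dissolves in it. Very lipophilic antioxidants often disperse better in medium containing serum or BSA. Failing that, use a more soluble alternative, such as Trolox in place of tocopherol.

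4. Match the vehicle in every well, including across a dose series. Ethanol and DMSO both scavenge hydroxyl radicals, so retain a medium-only control to reveal effects on the readout.

To confirm the fix, compare medium, 0.1% ethanol and 50 µM compound from the new stock, examining the cells at 10 minutes, an hour and the usual endpoint. All should remain spread. If only the compound wells now round up, the solvent was masking toxicity from the antioxidant itself, so titrate from about 5 to 50 µM. Repeat any experiments done with the old method, since even their vehicle controls were injured.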